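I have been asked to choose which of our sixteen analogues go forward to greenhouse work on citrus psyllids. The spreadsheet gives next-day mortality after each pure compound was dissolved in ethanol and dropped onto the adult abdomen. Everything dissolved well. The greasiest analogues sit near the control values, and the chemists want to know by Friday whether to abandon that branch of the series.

I can't drop that branch yet. Fully dissolved lipophilic compounds can look over tenfold weaker by contact without surfactant, so this ranking may reflect delivery. Before changing solvent or raising doses, I'll request a rerun with 0.01% Tween-80 in ethanol for every dilution and control. The effect is documented for few compounds, so we'll run matched ethanol-only doses alongside, with their own control. Any analogue that kills only with Tween was limited by formulation and stays in contention. I'll make the greenhouse shortlist from the new curves.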